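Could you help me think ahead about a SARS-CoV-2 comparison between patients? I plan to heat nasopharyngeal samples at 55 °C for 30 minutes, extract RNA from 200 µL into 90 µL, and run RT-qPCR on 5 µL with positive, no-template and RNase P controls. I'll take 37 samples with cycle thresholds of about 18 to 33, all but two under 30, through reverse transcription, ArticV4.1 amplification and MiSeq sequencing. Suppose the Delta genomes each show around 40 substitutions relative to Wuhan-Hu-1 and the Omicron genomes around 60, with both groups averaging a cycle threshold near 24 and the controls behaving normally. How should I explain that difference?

I want to see first whether template could run short enough to distort the counts. Each 5 µL of eluate represents about 11 µL of sample. Very roughly, a cycle threshold of 24 means tens of thousands of copies or more per reaction, 30 means hundreds to a thousand, and 33 means around a hundred or fewer. The two weakest samples might therefore have gaps or a few false calls. However, the groups have similar average loads, and two samples cannot create a consistent difference of 20 substitutions.

Could heating or copying introduce changes? Thirty minutes at 55 °C may cost some intact RNA, but amplicons of roughly 400 bases tolerate that. Enzyme errors of roughly one per 10,000 bases are scattered among many templates, far below the frequency needed to enter a consensus, and they affect both groups.

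Amplicon dropout could hide mutations, but Delta would have to lose roughly a third of its genome to turn 60 into 40. That would be obvious in the coverage and is unlikely at these loads.

I would explain the difference as real lineage divergence, since these counts fit both variants. Omicron arose on a separate branch from Delta and carries more substitutions relative to Wuhan-Hu-1, with roughly 30 in spike against Delta's eight to ten, accounting for most of the gap. The viruses had nearly all these changes before infecting your patients, so the counts do not show faster mutation within the Omicron patients.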